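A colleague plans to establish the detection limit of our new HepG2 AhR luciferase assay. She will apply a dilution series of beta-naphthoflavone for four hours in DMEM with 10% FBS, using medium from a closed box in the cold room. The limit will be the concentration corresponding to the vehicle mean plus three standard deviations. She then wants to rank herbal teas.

Her limit could largely reflect that day's medium. Darkness does not prevent serum-free DMEM from driving at least one HepG2 reporter line to about 200–300 times its PBS signal. FBS cuts this by an inconsistent amount, making the blank unreliable between runs.

She should prepare standards and blanks in calcium- and magnesium-free PBS and in pure adult human serum. Both lower the four-hour baseline while allowing induction. Agonist strength, and even rank order, can differ between them, so each needs its own limit. Approve the plan with that change, and require both fluids plus CYP1A1 mRNA for the tea ranking.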